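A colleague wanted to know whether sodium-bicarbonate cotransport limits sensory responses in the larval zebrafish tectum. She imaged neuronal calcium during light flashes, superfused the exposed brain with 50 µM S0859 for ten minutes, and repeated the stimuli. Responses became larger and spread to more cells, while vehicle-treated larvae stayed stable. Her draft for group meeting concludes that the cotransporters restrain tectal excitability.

The conclusion is premature, because a GABA-A antagonist would be expected to produce the same picture. S0859 at this concentration can shut down postsynaptic GABA-A responses in a few minutes without stopping glutamatergic excitation. That observation rests on limited work in cultured neurons, and its strength in fish needs checking. Stable vehicle recordings cannot settle it.

She should patch tectal neurons of the same age, using known chloride and a strongly pH-buffered pipette solution. With tetrodotoxin present, she should apply 30 µM isoguvacine locally at several holding voltages before, during and after the ten-minute treatment. Fitting I = g(V − E_GABA) separates lost conductance from altered driving force. If 1 − g_drug/g_baseline exceeds vehicle rundown, she should repeat the imaging with gabazine titrated to an equal block. Comparable enlargement would make disinhibition a sufficient explanation.

A transporter claim also needs independent support, such as a genetic deletion that slows pH recovery and enlarges visual responses while preserving GABA-A conductance. For now, she can report that S0859 enlarged the responses, with receptor and transporter inhibition still unresolved.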